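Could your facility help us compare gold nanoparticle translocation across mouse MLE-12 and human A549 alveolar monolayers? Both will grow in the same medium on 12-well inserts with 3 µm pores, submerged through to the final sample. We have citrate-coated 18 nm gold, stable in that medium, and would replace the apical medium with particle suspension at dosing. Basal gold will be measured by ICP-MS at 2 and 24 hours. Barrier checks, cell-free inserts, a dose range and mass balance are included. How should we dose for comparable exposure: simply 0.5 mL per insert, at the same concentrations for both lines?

With the same insert area and the same medium, 0.5 mL gives both lines the same liquid depth, roughly 4.5 mm, and the same gold per square centimetre. Stable 18 nm particles reach the cells mainly by diffusion, so only part of that dose will arrive within 24 hours, but the physics of delivery is shared.

Suppose you find more basal gold under one line. Could it simply have received more? Different media could change aggregation and protein coating, but you have one medium in which the particles are stable. Secretions accumulated during growth could do likewise, but you replace the apical liquid at dosing, and submerged culture avoids the concentrated surface film that can form in air. Whatever the cells secrete afterwards is reasonably part of the behaviour you are comparing. Different cell counts would change the dose per cell, but translocation is a flux across an area, and adjusting for cell number would give the two layers unequal concentrations to drive it.

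Leakiness is the more plausible alternative, since neither line reliably forms a tight barrier and cells can enter 3 µm pores. Your barrier checks and cell-free inserts will show how much the layers restrict passage, and so how far a difference might reflect leak. That bears on interpretation, and no adjustment of dose would fix it.

Now suppose the lines look identical, or almost nothing crosses. The membrane could be limiting passage or binding gold, which the cell-free inserts would reveal. Gold could be held in the cells or lost to plastic, which the mass balance would account for. A single dose might saturate transport or fall below detection, but you have a range and two sampling times. None of these explanations would slip past the design or be helped by dosing the lines differently.

So yes, use 0.5 mL per insert at the same concentrations for both lines, and go ahead as planned.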